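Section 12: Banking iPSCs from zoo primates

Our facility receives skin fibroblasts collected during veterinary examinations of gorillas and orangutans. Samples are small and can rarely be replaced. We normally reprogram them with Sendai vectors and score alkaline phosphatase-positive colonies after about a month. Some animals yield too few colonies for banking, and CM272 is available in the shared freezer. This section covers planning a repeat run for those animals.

1. Keep CM272 out of Sendai banking wells. In human fibroblasts, adding it after transduction can eliminate colonies, probably because it induces interferon genes that stop the vector's RNA replication. Extra wells cannot make up for losing the source of the factors.

2. Calculate wells as colonies needed divided by untreated colonies per well. Any treated well may contribute nothing.

3. If that requires too many cells, switch to episomal plasmids and treat after transfection. With DNA delivery, the drug can roughly triple human yields.

4. Titrate from 200 nM for 48 hours, seeking lower H3K9me2 relative to total H3 with normal growth. Slightly higher doses impair proliferation.

5. Check each species on spare cells, because the human evidence is limited and applying it to apes is a precaution. Measure OAS1, MX1 and MX2 after treatment. If they rise, limit Sendai plus drug to three wells beside three vehicle wells. Declining vector RNA with good viability during week one suggests antiviral restriction.

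6. Around day 30, compare colonies per cell seeded with vehicle, matching animal and vector so that differences reflect the drug.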